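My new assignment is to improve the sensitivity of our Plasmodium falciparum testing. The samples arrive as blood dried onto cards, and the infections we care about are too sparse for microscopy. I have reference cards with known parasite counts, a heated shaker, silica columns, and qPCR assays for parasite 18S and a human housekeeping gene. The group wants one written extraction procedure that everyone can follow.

I first need to decide what counts as better, and that has to be the parasite Ct. Optimising on the human gene could lead me to overnight lysis, which in hot guanidine thiocyanate can yield more host DNA while scarce parasite DNA drops below detection.

My baseline will therefore be one hour of shaking at 65 °C, followed at once by column purification. Two hours is my ceiling, reserved for long amplicons. The buffer will contain 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris at pH 6.0–6.5.

Each alternative gets at least three low-count spots, assayed in duplicate against that baseline. I will score it as 2^(reference Ct − new Ct), assuming efficient amplification, so an 18S signal three cycles later means about an eighth of the recovery.

The written procedure will require a blank and a faint positive in every run, and late arrivals will wait dry. Support for all this is narrow, coming from cultured parasites, so I must verify it with patient material.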